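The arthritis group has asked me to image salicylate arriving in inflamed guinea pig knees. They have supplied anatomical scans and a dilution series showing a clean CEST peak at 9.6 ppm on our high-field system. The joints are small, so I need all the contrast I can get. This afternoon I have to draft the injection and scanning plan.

The standard plan is to inject the compound that works in the dilution series, but that ignores how well it travels to tissue. A precursor with no signal of its own can do better if the body converts it rapidly. Aspirin loses its acetyl group to esterases within minutes, and mole for mole its DL-lysine salt can give mouse kidneys a faster upswing and about triple the contrast of sodium salicylate. Looser albumin binding might explain this, though that remains a guess.

Even the kidney advantage is tentative, and I cannot assume it holds in guinea pig joints. My plan therefore needs two arms, freshly dissolved aspirin DL-lysine and sodium salicylate, at one intravenous molar dose agreed with our veterinarian. After a B0 map and baselines, I will interleave ±9.6 ppm images for 70 minutes. Renal contrast in mice is greatest at 30–40 minutes with either compound, but knees may differ. I will divide the +9.6 ppm signal by the unsaturated reference, subtract that from one, and remove the baseline value. Those curves will pick the agent.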